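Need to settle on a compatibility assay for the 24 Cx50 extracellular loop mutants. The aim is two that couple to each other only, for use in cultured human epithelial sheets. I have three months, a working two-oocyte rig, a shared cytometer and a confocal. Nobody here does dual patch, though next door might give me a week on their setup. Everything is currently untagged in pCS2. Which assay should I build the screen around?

Build it around dye transfer between mammalian cells, read on the cytometer. Your 24 mutants make 300 pairings, too many for oocytes in three months, and specificity in oocytes may not hold in human cells at 37 °C. pCS2 has a CMV promoter, so you can start without recloning.

- In weeks 1 to 3, establish the assay with wild-type Cx50 and empty vector in Cx43/Cx45 knockout HEK293 cells or poorly coupled HeLa. Cotransfect a different fluorescent marker into each population, such as BFP and mCherry. After 24 to 48 hours, load donors with about 0.5 µM calcein AM for 20 to 30 minutes, wash three times and plate onto recipients at 1:5. Score calcein in single recipient cells after 3 to 4 hours, including a 100 µM carbenoxolone control.
- In weeks 4 to 5, test each mutant against itself and drop those that couple. Keep those that fail against wild type, since your ideal pair would too.
- In weeks 6 to 8, cross the survivors in 96-well plates. Test hits against wild-type Cx50 and your epithelium's connexins, often Cx43 and Cx26.
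- In weeks 9 to 12, put the best two or three pairs into epithelial sheets and check transfer and Cx50 staining by confocal. Native junctions will also pass dye, so you may need to knock out the dominant connexin.

Book next door's rig for that last stage, ideally with an operator, as a week is too short to learn dual patch. Prioritise the self-pairings, because dye can miss weak electrical coupling.

The main risk is that Cx50 passes anionic dyes less readily than Cx43. If wild type barely clears background by week 3, switch to imaging plaques between mixed populations on the confocal, then test the shortlist for function in oocytes. If a promising mutant couples to itself there, patch it in mammalian cells before dropping it, since it may still be selective in them. FETCH, which measures exchange of fluorescent connexins by flow, is another option, but requires tagging and reports docking rather than conduction. Cx50 may give too little signal in it, so check wild type before tagging the mutants.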